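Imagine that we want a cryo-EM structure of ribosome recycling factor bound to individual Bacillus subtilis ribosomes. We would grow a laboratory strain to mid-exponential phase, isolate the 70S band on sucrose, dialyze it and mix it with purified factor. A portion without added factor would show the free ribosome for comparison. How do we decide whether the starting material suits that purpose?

A fraction collected at 70S can show abundant 100S dimers once dialyzed and frozen. This happens with growing cells of at least one strain of Lactococcus lactis, which pairs ribosomes through long-form hibernation promoting factor (HPF). B. subtilis also uses long HPF, so it warrants a check, although it may behave differently.

Since the band cannot vouch for the grid, we must inspect a grid of the dialyzed sample. Since crowding creates accidental pairs, we count a few hundred ribosomes in open areas. Since true dimers join through their 30S subunits, we accept only that contact and confirm it in 2D averages.

Each dimer holds two ribosomes, so D dimers among N ribosomes give a paired share on the grid of 2D/N.

A high share rules out our free-ribosome reference, while offering possible particles for dimer work. We would then test ribosomes from an HPF deletion strain first. With a low share, we report the value and go on to add recycling factor.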